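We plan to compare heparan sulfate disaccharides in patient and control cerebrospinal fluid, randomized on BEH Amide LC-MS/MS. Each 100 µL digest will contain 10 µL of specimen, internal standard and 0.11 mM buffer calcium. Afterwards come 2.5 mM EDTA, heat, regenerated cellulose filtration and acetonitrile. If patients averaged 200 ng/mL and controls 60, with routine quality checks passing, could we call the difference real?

With a long series, I first ask whether leftovers from the reaction could progressively change the separator. Calcium-containing digests reportedly do this to BEH Amide, probably because of the calcium, and overlapping isomers can then give falsely high values.

That deterioration, however, belongs to digests injected without a chelator. Yours will already have EDTA in roughly sevenfold excess, even counting the specimen's calcium and magnesium. Your filter is also the material that runs clean of polymers. This work-up is qualified for cerebrospinal fluid, with quantification limits around 5–10 ng/mL, well below either group.

Go ahead unchanged, apply your usual statistical test, and report the difference if it holds up against the variation between donors.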